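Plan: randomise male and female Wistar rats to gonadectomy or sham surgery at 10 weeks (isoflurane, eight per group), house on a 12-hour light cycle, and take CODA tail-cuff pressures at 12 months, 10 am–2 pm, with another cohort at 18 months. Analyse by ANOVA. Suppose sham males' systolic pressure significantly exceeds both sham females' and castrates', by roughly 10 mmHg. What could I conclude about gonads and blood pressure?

Going through what the rats encounter, the isoflurane and surgical wound are more than nine months old and shared with the shams, so neither is a credible explanation. The measurement steps matter more, because they act while you are reading the pressure.

Between 10 am and 2 pm, on a normal light cycle, you wake a resting animal. The holder restrains it, the platform warms it to open the tail circulation, and the cuff repeatedly squeezes it. Together these can raise pressure by roughly 10 to 30 mmHg. A shared rise would cancel, but gonadal hormones influence stress responses, vascular reactivity and tail heat loss. Rises of 25 mmHg in intact males and 15 in the others would produce your entire result with identical resting pressures. The direction of that bias is uncertain, but its plausible size matches your effect, and randomisation cannot remove it because reactivity may itself change with castration.

Holder and cuff fit add a related problem. Year-old males are much larger than females, with thicker tails, and may be more confined and warm differently. Proper sizing should keep this smaller, particularly between sham males and castrates.

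You could conclude that castration at 10 weeks lowers later systolic pressure measured under warming and restraint, and that intact males exceed females under those conditions. A testicular contribution to resting pressure is plausible, but these readings cannot separate it from a greater response to the procedure. They also do not identify testosterone as the cause, and any ovarian role needs the ovariectomy comparison. Habituate the rats, match holder fit and tail temperature, and record heart rate. To claim a sustained pressure difference, confirm it by day-and-night telemetry in undisturbed animals.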